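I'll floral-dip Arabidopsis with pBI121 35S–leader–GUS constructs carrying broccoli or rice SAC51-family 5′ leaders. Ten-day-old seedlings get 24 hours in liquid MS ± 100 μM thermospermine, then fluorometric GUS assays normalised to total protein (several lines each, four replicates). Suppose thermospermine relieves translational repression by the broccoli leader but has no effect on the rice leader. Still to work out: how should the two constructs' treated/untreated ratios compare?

The broccoli construct should give a treated/untreated ratio above 1, and the rice construct a ratio close to 1. The size of the broccoli increase can't be predicted from the information here, but its ratio should be the higher one across lines.

SAC51-family leaders contain upstream open reading frames that limit translation of the main coding sequence. Relieving that repression lets more ribosomes reach GUS, so the broccoli lines should accumulate more enzyme per unit of total protein. The rice lines should carry on making it at their usual rate. Twenty-four hours allows time for uptake and new synthesis. GUS is stable, so enzyme made before treatment will make the fold change in activity smaller than the fold change in translation.

Could thermospermine act on 35S itself and mimic a leader response? There is no particular reason to expect a substantial response from this broadly constitutive promoter. More decisively, both constructs use the same promoter, vector, host and treatment. Any promoter effect would multiply both ratios by about the same factor. For illustration, a 20% rise in transcription would turn ratios of 2 and 1 into 2.4 and 1.2, leaving the twofold difference intact. It could neither create a broccoli-specific response nor reverse the ranking.

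Insertion site and copy number will make absolute activity vary between lines, but these differences largely cancel when each line is compared with its own untreated seedlings. Calculate one ratio per line from the four replicates, then compare constructs using lines as the independent units. Expect the broccoli lines to show induction and the rice lines to stay essentially flat.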